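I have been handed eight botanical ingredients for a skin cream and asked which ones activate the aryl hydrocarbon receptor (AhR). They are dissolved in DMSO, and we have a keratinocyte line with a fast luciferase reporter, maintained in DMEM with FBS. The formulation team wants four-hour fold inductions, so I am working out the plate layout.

These numbers come from dividing treated signal by vehicle signal, and both include whatever the fluid does to AhR. DMEM kept dark can still raise that baseline a few hundredfold, while FBS lowers it unpredictably. I will therefore rinse and dose in warm calcium- and magnesium-free PBS, then repeat in pure adult human serum, where the ingredients could rank differently. Each fluid gets its own DMSO-matched denominator and viability check. The sparse evidence concerns carcinoma cells, so I will first compare my keratinocytes' baselines in both fluids and medium on several days.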